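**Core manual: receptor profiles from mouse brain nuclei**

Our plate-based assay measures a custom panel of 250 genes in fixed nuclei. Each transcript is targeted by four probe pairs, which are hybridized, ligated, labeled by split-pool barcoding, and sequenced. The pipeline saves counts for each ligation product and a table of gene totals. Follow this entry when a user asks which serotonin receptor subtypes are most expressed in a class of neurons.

Probes against the same transcript can differ in yield by over a hundredfold, leaving one or two to carry the gene. Receptor totals therefore partly reflect how many probes work.

1. **Tabulate every probe's mean across genuine nuclei.** Include zeros and combine treatments, so that no group determines the selection alone.
2. **Divide each mean by the largest for its gene.** This reveals imbalance that totals conceal, although ratios for scarcely detected receptors are unstable.
3. **Exclude probes scoring under 0.2.** Review the distribution and try 0.1 and 0.3 too, because the boundary is a judgment call. Share one list across plates to avoid introducing batch differences.
4. **Average each gene's retained probes within each nucleus, then normalize.** Always dividing by four would still penalize receptors with weak probes.
5. **View the probes by cell type.** The strongest could be off-target, and an excluded one could mark rare neurons.
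6. **Report rankings from both averages and totals.** Averaging has no established accuracy advantage and does not measure absolute abundance. Retain totals for integer-count models.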